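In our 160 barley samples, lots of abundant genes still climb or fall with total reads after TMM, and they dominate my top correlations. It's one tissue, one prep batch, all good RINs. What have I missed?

Many genes' counts are not proportional to library size, even within one batch. TMM applies one factor per sample, so genes that rise faster than that factor still climb and flatter ones fall. Shared trends inflate correlations and opposing trends hide them, so you need a gene-wise correction.

First confirm that you are correlating cpm(y, log = TRUE) from the normalised DGEList, since calcNormFactors leaves the counts unchanged. Then take each gene's Spearman correlation with log depth. Without dependence, about 95% should fall within ±0.16 for 160 samples. Inspect both extremes.

- If photosynthesis or organellar genes dominate, suspect variable chloroplast RNA or rRNA carryover, which good RINs do not exclude. Remove rRNA and organellar genes, reset the library sizes and rerun TMM.
- If the correlations follow GC content or length, suspect amplification or size selection differences, which occur even within one batch. Correct these with cqn or EDASeq.
- If depth tracks lane, plate position, harvest time or genotype, adjust for the technical factors and keep the biology you want. Harvest time matters particularly in leaves, where many abundant transcripts cycle daily.

As a quick test, thin all samples to equal depth with edgeR's thinCounts. If the genes still track the original totals, the difference lies in the libraries themselves.

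For remaining trends, use log depth as a covariate in removeBatchEffect, which fits each gene its own slope. Alternatively, with homogeneous groups of at least 12 per plate, use RUV-III with negative control genes, averaging each group's three largest and three smallest libraries separately as pseudo-replicates. Either can erase biology confounded with depth, so check that treatment differences and known co-expression survive. Recompute all correlations, since hidden pairs may emerge, and confirm key ones on another platform, such as qPCR.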